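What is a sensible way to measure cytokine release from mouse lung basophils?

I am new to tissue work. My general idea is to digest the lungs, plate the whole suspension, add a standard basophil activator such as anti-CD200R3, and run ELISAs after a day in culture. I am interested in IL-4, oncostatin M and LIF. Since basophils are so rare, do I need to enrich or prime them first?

What stands out is that you are pairing anti-CD200R3 with enzyme-digested lung. Those basophils express the transcript, yet clone Ba13 at 1 µg/mL can fail to raise any of your three cytokines, for reasons that remain unclear. You could easily blame that on having too few cells.

Use the anti-FcεRIα clone MAR-1, which works without enrichment or priming, even with naive mice. Put one million cells per well into a 96-well plate in serum-containing DMEM, and add MAR-1 at 1 µg/mL next to isotype and untreated controls. Shorten the culture to 3 hours. After a full day you would still see IL-4 and oncostatin M, but with more background and no remaining rise in LIF.

Experience with these antibodies varies from lab to lab, so run them side by side once and look for IL-4 above isotype. If only MAR-1 delivers, your cell numbers and ELISA are adequate. Assigning the release firmly to basophils still requires depleting or purifying them, because the wells contain many other cell types.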